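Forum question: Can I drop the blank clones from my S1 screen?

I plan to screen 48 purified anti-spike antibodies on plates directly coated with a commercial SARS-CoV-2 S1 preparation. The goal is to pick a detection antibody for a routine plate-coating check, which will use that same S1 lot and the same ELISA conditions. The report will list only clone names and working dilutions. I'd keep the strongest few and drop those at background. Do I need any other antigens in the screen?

You can drop them, and you need no other antigens.

A blank S1 well does mislead when it is used to decide where an antibody binds. An antibody can recognize the spike trimer and isolated N-terminal domain while missing S1, even though S1 contains that domain. How far this reaches beyond a single pair of commercial fragments remains unclear, but it is a reason for people mapping epitopes to test domains directly.

You are choosing a reagent to detect this particular S1 under these particular conditions. Your screen measures exactly that. A clone that fails on your plate is unsuitable for the job, whichever other spike construct it might bind.

Run an ordinary selection:

1. Coat, block and wash the plates just as you will in the routine check, using the intended S1 lot.
2. Test all antibodies in duplicate at the same concentration, with a secondary reagent that recognizes their species and isotypes.
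3. Include a known S1 binder, an irrelevant antibody and secondary-only wells. Also test each candidate on blocked wells without antigen to catch sticky clones.
4. Once the controls behave properly, rank the candidates by signal over background and remove the blanks.
5. Titrate the best few, and choose a working dilution for each that gives a strong signal with low background.
6. Test those dilutions on wells coated with decreasing amounts of S1. For a coating check, the signal needs to fall when coating is poor, so avoid conditions that saturate the reader.
7. Repeat the comparison on another day, and favour the clone with the most consistent response.

Record the rejected clones as "not detected on this S1 lot under these conditions," which is what you measured. Then take the best reproducible binder into your routine assay, and keep the runner-up as a reserve.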